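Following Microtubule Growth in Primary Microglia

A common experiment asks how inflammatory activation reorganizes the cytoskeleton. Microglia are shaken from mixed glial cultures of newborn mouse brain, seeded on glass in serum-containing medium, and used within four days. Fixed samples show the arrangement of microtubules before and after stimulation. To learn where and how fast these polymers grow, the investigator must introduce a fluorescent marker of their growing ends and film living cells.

The decisive detail is that these are neonatal mouse cells cultured in serum. Despite the reputation of microglia for resisting AAV, such cultures are readily transduced by the catalogue capsid AAV-DJ and express within two days. A specialized capsid or mRNA is usually unnecessary, and the customary wait of five to seven days would overrun the experiment.

Seed cells on collagen IV in DMEM with 10% FBS and 10 ng/mL CSF-1. Add single-stranded AAV-DJ carrying a CBh-driven eGFP plus-tip reporter at 5 × 10^4 vector genomes per cell. The volume required is cell number multiplied by this dose, divided by titer. Image two days later. Expression should be faint and uniform, which favors tracking, so brightness alone is no reason to add more virus.

Inflammatory markers are not expected to rise detectably, although subtler responses remain possible. Support comes from one laboratory, and experience elsewhere is mixed. Each lot should therefore be piloted threefold above and below the dose, with qPCR for Nos2, Ptgs2 and Il1b in untreated, virus-only and LPS-treated wells.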